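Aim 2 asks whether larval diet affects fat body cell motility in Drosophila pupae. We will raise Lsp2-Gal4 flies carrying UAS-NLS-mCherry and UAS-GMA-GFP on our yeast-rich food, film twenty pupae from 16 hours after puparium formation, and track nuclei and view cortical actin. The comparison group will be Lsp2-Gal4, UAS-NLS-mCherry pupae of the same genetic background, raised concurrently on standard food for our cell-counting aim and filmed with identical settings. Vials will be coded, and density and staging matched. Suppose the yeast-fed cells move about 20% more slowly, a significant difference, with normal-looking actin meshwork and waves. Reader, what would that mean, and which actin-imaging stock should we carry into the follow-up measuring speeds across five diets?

If we trace both groups from the cross to the movie, much of their history matches. They share a background and driver, grow concurrently at the same density, and are filmed with identical settings, so batch effects and illumination are weak explanations. Rich food can change developmental timing, but matched staging from puparium formation largely covers that, and coding protects the tracking.

The genotypes differ, though. Every yeast-fed pupa carries GMA-GFP, and no standard-fed pupa does. GMA is the actin-binding domain of moesin, and we are expressing it with a strong driver in cells that move by cortical actin waves. It could compete with endogenous actin-binding proteins or alter cortical mechanics enough to cost a fifth of their speed. We don't know that it does, but diet and reporter are completely confounded, and statistical significance cannot separate them.

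Does the normal-looking meshwork reassure us? Only about gross disruption. We see actin through GMA itself, and the comparison pupae have no actin label, so we have no unperturbed picture to judge against. Waves could look fine while propelling the cell less effectively. The second UAS construct might also dilute Gal4 and dim the nuclei, although that should matter little while they remain trackable.

We could put GMA into all five diet groups, but matching genotypes would leave a shared risk. Lsp2 expression responds to nutrition, so reporter dose, and any slowing it causes, could vary with diet. Swapping to Lifeact or another actin binder would bring the same uncertainty. And the follow-up only measures speed, which we already get from the nuclei.

We can't attribute the slowing to diet, because GMA-GFP could be responsible, a real but unproven risk that normal-looking actin doesn't exclude. We should carry no actin-imaging stock forward. We'll use Lsp2-Gal4, UAS-NLS-mCherry alone on all five diets, including the standard and yeast-rich foods, and track nuclei. I'm confident in that design, while the cause of the original 20% remains open.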